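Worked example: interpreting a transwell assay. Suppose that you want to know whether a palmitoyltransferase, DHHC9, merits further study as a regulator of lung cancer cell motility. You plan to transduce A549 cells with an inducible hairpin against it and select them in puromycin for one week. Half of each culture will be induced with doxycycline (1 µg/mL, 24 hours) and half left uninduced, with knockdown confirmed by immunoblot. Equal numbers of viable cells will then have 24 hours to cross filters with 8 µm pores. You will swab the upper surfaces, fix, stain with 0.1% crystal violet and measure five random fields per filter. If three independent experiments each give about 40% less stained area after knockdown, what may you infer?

Let's start with what differs between our two halves. Both carry the same construct and went through the same puromycin selection, and we load equal numbers of viable cells. Induction, however, gives us doxycycline and the hairpin together, so we should ask whether the drug alone could account for the result.

Doxycycline can inhibit matrix metalloproteinases and mitochondrial translation. The protease effect generally needs considerably higher concentrations, and our cells have no matrix barrier to digest. Some mitochondrial effect is possible at 1 µg/mL, which is about 2 µM, but it builds as existing respiratory proteins are diluted or replaced, and A549 cells can draw heavily on glycolysis. Over a day or two we might get a small change, but a 40% loss of migration is unlikely.

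Next, could we simply have less cell material to stain? A549 cells double roughly once a day, so growth alone would need something close to complete arrest during the assay to explain 40%, and cells would have to cross early for that to hold. Alternatively, each cell would have to cover 40% less area. Either could contribute, but both are large changes, and fewer cells crossing is the likelier explanation. Counting cells on the filters we already have would check the spreading.

Finally, we have only one hairpin. The immunoblot shows that DHHC9 falls, but it cannot show that nothing else does, and repeating the experiment repeats any off-target effect. That is a real limit on proving causation, though it is an ordinary one for a first test.

So we may infer that inducing this knockdown reproducibly reduces transwell migration, probably because DHHC9 supports A549 motility, and that the enzyme merits further study. Our next step would be a second hairpin or a hairpin-resistant rescue, alongside a doxycycline-treated non-targeting control. A catalytically inactive rescue would then tell us whether palmitoylation is involved.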